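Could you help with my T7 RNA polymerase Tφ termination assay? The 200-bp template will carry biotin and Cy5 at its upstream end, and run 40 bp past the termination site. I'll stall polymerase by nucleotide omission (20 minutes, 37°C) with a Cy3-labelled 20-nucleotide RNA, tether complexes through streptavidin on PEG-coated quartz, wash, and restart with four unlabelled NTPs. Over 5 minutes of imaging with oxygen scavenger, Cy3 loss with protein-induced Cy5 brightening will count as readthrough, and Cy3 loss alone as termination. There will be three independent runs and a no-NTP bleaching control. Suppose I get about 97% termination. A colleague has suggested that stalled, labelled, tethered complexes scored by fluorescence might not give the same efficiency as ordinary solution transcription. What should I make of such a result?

Your colleague's concern is reasonable, but stalling, labelling and tethering should have modest effects. The polymerase resumes normal elongation before reaching the terminator, and the RNA label and surface anchor lie away from the hairpin. The scoring is what matters here, because of where the Cy5 sits.

Protein-induced brightening requires the protein to come within roughly 3 nm of the dye, or about 10 bp. Your Cy5 is at the upstream end, whereas a polymerase that reads through travels to the downstream end, 200 bp or roughly 68 nm along the DNA. It runs off there and releases its Cy3 RNA without brightening Cy5. Termination and readthrough will therefore both appear as Cy3 loss alone. The extra 40 bp takes only a fraction of a second at ordinary NTP concentrations, so timing is unlikely to separate them, and the no-NTP control only accounts for bleaching and spontaneous loss.

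You would get nearly 100% apparent termination even with no terminator. The remaining 3% could be dye fluctuations or chance protein encounters. Tφ is also normally leaky in solution, terminating roughly 60 to 80% of the time depending on conditions.

Keep the biotin upstream and move Cy5 to the downstream end. Confirm that a terminator-free template scores as readthrough, and compare terminated and runoff RNA on a denaturing gel. As designed, your 97% would reflect undetected readthrough being counted as termination, and would not measure Tφ efficiency.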